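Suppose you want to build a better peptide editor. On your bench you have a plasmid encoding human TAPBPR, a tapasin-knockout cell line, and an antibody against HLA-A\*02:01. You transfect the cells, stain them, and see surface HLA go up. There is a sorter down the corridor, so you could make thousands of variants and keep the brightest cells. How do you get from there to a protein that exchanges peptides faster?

Your biggest decision is the anchor. Consider TN6, a mutant that fails to bind folded MHC-I. You would expect it to be negative, yet with the native transmembrane domain and tail, it rescues. We think that is because TAPBPR stays mostly in the ER and Golgi, where it recognizes nascent molecules more permissively. So a bright cell may contain a useless editor.

First, keep that native construct for measuring intracellular chaperoning. Use empty vector as your baseline, and consider a core-disrupting mutation as your inactive control.

Second, for editing, attach the luminal domain to the HLA-G transmembrane domain. Now the protein reaches the surface, wild type still rescues, and TN6 does not.

Third, check this before you screen. Run both proteins in both formats. Take mutant fluorescence minus vector, and divide by wild type minus vector. TN6 should be high in the native format and near zero in the chimera. If chimeric TN6 rescues, you cannot read your signal as editing.

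Fourth, measure total and surface TAPBPR. An active protein can fail to rescue, possibly because it accumulates inside and traps MHC-I.

Fifth, mutagenize the chimera's interface and sort for high surface MHC-I. Favor positions that tolerate mutation and substitutions that enrich more in the chimera than in the native format. Residues near the MHC-I α2 helix are good starting points.

Sixth, purify the ectodomains of your hits and follow fluorescent peptide loading by polarization. Choose a moderately stable placeholder peptide with little spontaneous exchange. Fit a single exponential at each TAPBPR concentration, plot apparent rate against concentration, and compare slopes. Then test your best substitutions in combination.

Remember that the TN6 contrast rests on overexpression in one cell line with one allotype, and may not hold at endogenous levels. Repeat the controls whenever you change allotype. With HLA-A\*01:01, even the wild-type chimera gives no rescue.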